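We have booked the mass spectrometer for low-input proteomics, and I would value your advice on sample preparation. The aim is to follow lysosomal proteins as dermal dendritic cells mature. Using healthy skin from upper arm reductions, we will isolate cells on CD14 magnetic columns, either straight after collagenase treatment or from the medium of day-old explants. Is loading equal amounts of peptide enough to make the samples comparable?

Equal loading will leave the largest bias untouched. From digests, your columns capture macrophages along with dendritic cells. From medium, they capture mostly CD1c+ dendritic cells, because the CD1c− macrophages are left in the explant. Lysosomal proteins abundant in macrophages would therefore seem to decline even if no cell changed.

Replace the columns with a flow sort, and take CD14+CD1c+ cells from each source. Begin with viable CD45+HLA-DR+ single cells, exclude autofluorescent, CD3+, CD19+ and XCR1+ events, and display CD14 against CD1c. Removing autofluorescent cells alone is insufficient, because monocyte-derived macrophages survive that cut. Use separate fluorescence-minus-one controls and count weak CD1c staining as positive.

Do a trial sort before your booking, as the target population is small. Keep the digest's CD14+CD1c− fraction as a reference proteome for recognizing carryover.

Not every group sees such a clean division. During the trial, check that used explants still contain CD1c− cells, and that purified CD1c− cells do not gain the marker over a day of culture.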